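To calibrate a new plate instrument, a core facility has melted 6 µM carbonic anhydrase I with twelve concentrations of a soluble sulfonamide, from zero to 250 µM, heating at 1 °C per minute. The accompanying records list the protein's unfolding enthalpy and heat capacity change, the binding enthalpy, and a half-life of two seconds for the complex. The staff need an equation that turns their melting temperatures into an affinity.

A hurried equilibrium fit can overstate Kd when a picomolar ligand's melting temperature stalls at one equivalent, perhaps because release lags behind heating. That pattern calls for anchoring at the stoichiometric point. This complex, however, turns over many times per degree, so the ordinary derivation holds.

At the midpoint Tm, half the total protein Pt is unfolded. With unfolding constant Ku, free native protein is Pt/(2Ku), leaving Pt(Ku − 1)/(2Ku) as complex.

Mass action then puts free ligand at Kd(Ku − 1). Summing free and bound ligand gives the dose:

Lt = (Ku − 1)[Kd + Pt/(2Ku)]

Both constants are evaluated at Tm, in kelvin:

Ku = exp(−ΔGu/RTm)

ΔGu = ΔHu(1 − Tm/T₀) + ΔCp[Tm − T₀ − Tm ln(Tm/T₀)]

Kd = Kd(Tr) exp[(ΔHb/R)(1/Tm − 1/Tr)]

Here T₀ is the ligand-free midpoint and Tr is the reporting temperature. Take the unfolding terms ΔHu and ΔCp and the binding enthalpy ΔHb from the records, express concentrations in molar units, and adjust Kd(Tr) against all twelve points.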